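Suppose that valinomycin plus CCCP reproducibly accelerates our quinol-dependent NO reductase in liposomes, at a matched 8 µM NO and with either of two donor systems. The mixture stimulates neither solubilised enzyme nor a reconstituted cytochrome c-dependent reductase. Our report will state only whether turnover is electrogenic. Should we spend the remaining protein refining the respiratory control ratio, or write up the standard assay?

**Best answer.** You are interpreting a drug response as the work of one target, and a second action can distort its size. DAPT, for example, can overstate the role of Notch signalling because it also dampens calcium entry. In your system, valinomycin can inhibit the reductase itself, and may well be doing so.

To produce a wrong yes-or-no answer, however, that inhibition must hide the stimulation. You are supposing that stimulation survives. Slowing the enzyme cannot create an acceleration, so removing the inhibition could only strengthen your conclusion. Your controls already address direct activation and donor-generated gradients.

Write up the standard assay. Give the ionophore doses, donors and NO concentration, and state that faster turnover on uncoupling supports electrogenicity. That claim needs no more protein.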